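Does finding one component show that a machine works? In patient cells with faulty mitochondrial ribosomes, the subunit MT-CO2 can look normal on a blot while its enzyme, complex IV, is deficient. Possibly residual synthesis maintains this long-lived protein. In general, evidence for one requirement overstates a function that has several.

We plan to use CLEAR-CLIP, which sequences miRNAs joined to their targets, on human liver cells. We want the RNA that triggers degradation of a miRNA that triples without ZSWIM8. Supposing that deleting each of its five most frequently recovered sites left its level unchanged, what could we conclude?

These sites would also have been selected on just one requirement.

| Role | Blot | Trigger search |
|---|---|---|
| Observed | One subunit | Binding |
| Wanted | Enzyme activity | Degradation |
| Also needed | Other subunits | Usually extensive 3′ pairing |

We could conclude only that none of the five is individually required. A trigger might lie far down the list, probably because counts reflect expression and ligation as well as binding. This can happen in mouse AGO-CLASH, though reports conflict, and it needs checking in human CLEAR-CLIP.

Unlike one enzyme, hundreds of sites cannot readily be assayed, so build a new shortlist:

- Accept chimeras as evidence of binding, with no high count threshold.
- Demand a perfect seed match, at most seven consecutive mismatches after it, and six consecutive pairs in the miRNA's final 13 nucleotides.
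- Require positive phyloP conservation scores for both paired segments.
- Rank by predicted binding energy of the 3′ region alone.
- Confirm that known triggers rank highly, then test the best three sites.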